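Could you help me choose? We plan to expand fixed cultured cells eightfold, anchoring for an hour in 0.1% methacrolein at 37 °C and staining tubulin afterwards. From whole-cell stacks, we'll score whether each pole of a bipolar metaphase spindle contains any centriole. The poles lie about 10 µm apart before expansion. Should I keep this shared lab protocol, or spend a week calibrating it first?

A long chemical treatment with no gentler comparison makes me pause, since such steps often overshoot and give a poorer product. Yours does overshoot. Methacrolein anchoring is best at 7–10 minutes, and centrioles finish about 15% smaller at 20 minutes and a third smaller at three hours, probably from overfixation. Anyone converting their diameters with the gel factor would underestimate them.

For that to mislead you, though, your answer would have to depend on size or on barely resolved detail. You are scoring presence at two widely separated sites. Even at only fivefold expansion, a centriole is nearly a micrometre wide, easily seen and plainly at one pole or the other. Keep the shared protocol, take your stacks through both poles, and score each as having or lacking a centriole.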